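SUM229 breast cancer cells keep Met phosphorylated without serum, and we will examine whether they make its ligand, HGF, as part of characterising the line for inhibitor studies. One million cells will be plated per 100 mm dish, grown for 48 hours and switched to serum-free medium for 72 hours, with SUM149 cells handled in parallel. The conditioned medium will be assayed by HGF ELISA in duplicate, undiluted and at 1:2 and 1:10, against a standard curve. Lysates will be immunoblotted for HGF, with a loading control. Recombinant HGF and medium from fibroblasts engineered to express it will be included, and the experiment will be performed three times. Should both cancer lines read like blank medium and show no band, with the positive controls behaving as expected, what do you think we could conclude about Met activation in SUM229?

Let's ask how HGF could be driving Met and still escape us. Could there be too little to detect? A typical ELISA detects roughly 0.1 ng/ml, about 1 pM, whereas substantial Met activation usually takes nanograms per millilitre. We are letting a million or more cells condition the medium for three days and assaying it undiluted, so a working autocrine loop would probably clear that limit. The dilutions also help expose assay interference.

Could the cells capture HGF as fast as they make it? HGF sticks to heparan sulfate and is internalised with Met, so the medium can understate local exposure. However, we also blot lysates, which include intracellular and surface-bound protein. The blot is less sensitive, but a loop that sustains phosphorylation while leaving no trace in either place is unlikely. The fibroblast medium shows that we can detect cell-made HGF.

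We could therefore reasonably conclude that SUM229 makes no detectable HGF and that its serum-free Met phosphorylation is very likely ligand-independent. This wouldn't identify the cause, which could be crosstalk from EGFR or Src, Met overexpression or a mutation. For the inhibitor studies, we would expect Met kinase inhibitors to lower the phosphorylation and HGF-neutralising antibodies to do little.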